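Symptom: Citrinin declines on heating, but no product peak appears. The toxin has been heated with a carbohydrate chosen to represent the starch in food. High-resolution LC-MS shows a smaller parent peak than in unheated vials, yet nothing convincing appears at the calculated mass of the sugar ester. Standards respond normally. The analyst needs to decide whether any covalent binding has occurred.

**Check the carbohydrate first.** If it was methyl glucoside, the result is inconclusive. This substitute promotes citrinin breakdown but leaves at most traces of identifiable adducts. Start again with 200 µg citrinin dried onto 100 mg moistened soluble starch, heated in an open vial at 140 °C for 60 minutes.

**Check the digestion.** Products attached to long chains escape ordinary LC-MS. Shorten the chains with 100 µL heat-stable α-amylase and 2 mL water for half an hour at 95 °C. Precipitate at 80% acetonitrile, spin, and dilute to 40% for injection.

**Check the mass list.** Very little intact ester is seen. Subtract both H₂O and CO₂ from citrinin plus sugar, giving protonated ions at 369.1544 and 531.2072 for one and two glucose units. Allow 5 ppm and expect isomers eluting before citrinin. Compare them with starch-only and toxin-only controls.

**Verify detection.** Support for these assignments is limited. Dry-heat 20 µg citrinin with 200 µg glucose (160 °C, 10 minutes), which should give 369.1544 and a stronger, further dehydrated ion at 351.1438.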